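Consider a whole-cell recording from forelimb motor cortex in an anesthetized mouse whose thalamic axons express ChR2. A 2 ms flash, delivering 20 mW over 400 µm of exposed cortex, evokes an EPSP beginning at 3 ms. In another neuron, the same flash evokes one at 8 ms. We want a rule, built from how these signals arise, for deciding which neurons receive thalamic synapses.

The telling detail is strong illumination in an intact brain. A direct EPSP requires only release from a lit terminal, which such light can drive without spikes, presumably through opsin depolarization. An indirect EPSP also requires an opsin-free neuron to fire.

It follows that tetrodotoxin (TTX) alone separates them. The convulsant 4-AP, used to rescue release in slices, is unnecessary here, although why the preparations differ is unsettled.

The argument requires silencing even deep relays, so apply 1 mM TTX topically, far above bath levels. Confirm that injected current evokes no spikes, repeat the flash, and call persisting EPSPs direct. It also requires a synaptic, long-range source, so check some with glutamate antagonists and exclude local expressing somata.

Finally, a relay takes time. EPSPs that vanish should therefore have begun later at baseline. From about 15 cells, choose the pre-drug latency that misclassifies fewest, typically near 5 ms. If separation is good, this cutoff replaces TTX under identical light, making our first neuron connected and leaving the second without detectable direct input.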